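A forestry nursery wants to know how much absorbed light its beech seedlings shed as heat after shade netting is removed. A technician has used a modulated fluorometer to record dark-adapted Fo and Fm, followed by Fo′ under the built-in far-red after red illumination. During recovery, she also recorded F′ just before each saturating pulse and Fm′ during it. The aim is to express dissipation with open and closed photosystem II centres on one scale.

Let A represent measuring intensity, and let P and N be photochemical and quenching rates relative to basal decay. Without photosystem I background, Fm = A, Fo = A/(1 + P), and Fo′ = A/(1 + P + Nopen). Hence Nopen = Fm/Fo′ − Fm/Fo.

Built-in far-red can raise A to gA, shrinking this difference. Measure g as an inert fluorescent standard's on/off ratio, and divide far-red readings by it before subtracting background.

With centres reopened, Fm/F′ − 1 = P + Nopen, while moments later Fm/Fm′ − 1 = Nclosed. Regressing the former on the latter therefore provides a cross-check, with slope Nopen/Nclosed.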